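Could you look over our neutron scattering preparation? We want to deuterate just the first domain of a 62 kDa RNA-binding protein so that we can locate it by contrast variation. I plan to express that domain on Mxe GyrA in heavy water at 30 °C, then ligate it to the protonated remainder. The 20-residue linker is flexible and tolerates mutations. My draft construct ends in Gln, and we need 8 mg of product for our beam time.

Change that Gln to Gly before you spend any heavy water. Gln looks attractive in cleavage tables, but such junctions can hydrolyze during expression, turning up to about half your deuterated domain into dead-end acid. Gly usually keeps that loss to around a tenth or less. It may ligate better too, although that evidence is especially thin.

Labs disagree about junction behavior, so rehearse both constructs in ordinary medium for six hours at 25 °C. Run thiol-free gels, divide the fusion and free intein signals by their masses, and compare intact fusion per liter. Growth at 18 °C is a fallback, but it costs expression.

Capture on chitin with no thiol present. Then give the beads 12 hours or longer at room temperature in 200 mM MESNA, held at pH 7.4 with plenty of HEPES. Look for the 124 Da adduct and for fusion left on the resin.

Finally, confirm the partner's N-terminal cysteine, test ligation near 1 mM and assay RNA binding. Size the deuterated culture from the final yield, allowing for poorer growth in heavy water.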